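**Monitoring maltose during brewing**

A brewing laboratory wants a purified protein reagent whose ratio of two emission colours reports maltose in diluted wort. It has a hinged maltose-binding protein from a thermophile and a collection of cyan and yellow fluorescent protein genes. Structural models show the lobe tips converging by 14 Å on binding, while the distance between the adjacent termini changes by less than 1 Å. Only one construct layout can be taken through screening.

The layout of first choice is donor–linker–intact binding protein–linker–acceptor. Ranking sites by displacement would favour the lobe tips, but it overlooks the damage two large insertions can do to folding and closure. It also ignores rotation. Energy transfer depends on the angles between fluorophores, so closely tethered partners can respond without moving apart.

Sample those angles by pairing every native or circularly permuted donor with every native or permuted acceptor. Do not preselect combinations. Record complete spectra with and without maltose, and retain constructs whose donor and acceptor peaks change reproducibly in opposite directions. A fall in transfer is as usable as a rise.

Next, test linkers of three, five and seven residues independently at each junction, and verify a reversible donor lifetime shift. Titrate with maltose, glucose, maltotriose and their mixtures, since fusion may change selectivity, and calibrate in diluted wort.

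Few direct comparisons support this preference, and its mechanism remains unproven. Should the screen yield nothing, try exposed loops distant from the binding pocket.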